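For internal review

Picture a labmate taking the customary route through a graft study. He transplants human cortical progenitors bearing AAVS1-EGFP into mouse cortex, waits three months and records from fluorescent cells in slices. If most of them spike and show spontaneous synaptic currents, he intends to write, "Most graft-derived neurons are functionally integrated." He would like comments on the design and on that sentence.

Some human neurons in this kind of graft are EGFP-dim or negative despite the AAVS1 insertion, so selecting by fluorescence leaves them out. The basis is histological observation rather than a measured fraction, but it is reason enough to change his sentence, which speaks for neurons he has no chance of recording.

He should identify graft neurons by costaining for human cytoplasm with STEM121 and for neurons with MAP2. Fixed 18 µm sections are blocked with 10% goat serum, 0.5% BSA and 0.3% Triton, left in primaries overnight at 4 °C, and given secondaries for 1 hour at room temperature. With green kept free, he can see which double-positive neurons have little or no EGFP. He should also load patched cells with Alexa Fluor 594 and verify them with STEM121 after fixation.

The essential revision is to the conclusion, since verifying identity does not widen the sample. For the outcome he anticipates, he should write, "Most recorded EGFP-positive neurons fired and received synaptic input," and label his figures to match.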